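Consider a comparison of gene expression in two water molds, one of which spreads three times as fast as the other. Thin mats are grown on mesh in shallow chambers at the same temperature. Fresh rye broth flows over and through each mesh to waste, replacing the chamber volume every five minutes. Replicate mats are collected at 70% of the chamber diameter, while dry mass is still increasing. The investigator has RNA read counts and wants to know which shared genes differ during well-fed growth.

Harvesting by size can mislead when a mat lives on a fixed volume of still broth. There, half the free amino acids may be consumed by 20% coverage, and biomass goes on increasing after the rest are gone. Species react differently to the shortage, so such cultures must be staged by assaying their spent broth.

In these chambers, however, the broth is replaced every five minutes. The thin mats meet fresh medium throughout growth, and depletion cannot accumulate. Collecting them at a common size is appropriate, and there is no reason to regrow them smaller or to exclude any on the basis of residual amino acids.

The analysis proceeds as usual. Identify one-to-one orthologs, normalize for library size, and account for differences in gene length between the species. Check that replicates agree, then fit a count model with species as the factor and each chamber as a replicate. Report fold changes with the false discovery rate controlled, together with the medium, flow rate and harvest size.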